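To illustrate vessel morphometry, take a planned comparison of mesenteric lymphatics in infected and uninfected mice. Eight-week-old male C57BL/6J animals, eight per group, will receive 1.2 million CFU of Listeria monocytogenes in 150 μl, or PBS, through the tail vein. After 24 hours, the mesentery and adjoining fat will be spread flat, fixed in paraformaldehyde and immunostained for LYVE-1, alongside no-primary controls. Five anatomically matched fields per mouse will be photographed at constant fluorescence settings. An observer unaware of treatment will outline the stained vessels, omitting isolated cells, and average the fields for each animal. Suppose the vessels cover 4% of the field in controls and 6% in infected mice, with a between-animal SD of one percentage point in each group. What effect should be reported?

My first thought is the fat, which scatters light and autofluoresces, especially after paraformaldehyde fixation. It could hide vessel edges or be mistaken for signal. However, both groups get the same fixation, flattening and imaging, so I would need an effect that differs with infection. Sick mice eat less and may lose some fat in a day, but to explain 4% against 6%, fat would have to hide a third of the vessel area in controls even if it hid none in infected mice. Shrinkage alone would similarly have to remove a third of the tissue area. Both seem unlikely at 24 hours in matched, spread fields. The no-primary controls reveal background fluorescence, and adipocyte outlines are readily distinguished from vessels by someone tracing them.

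Next I consider what else the antibody binds. LYVE-1 is also present on some mesenteric macrophages, which no-primary controls would not reveal. That could seriously affect a total fluorescence measurement, but here the observer outlines vessels and omits isolated cells. A few adhering macrophages are unlikely to add half as much area again. LYVE-1 also stains collecting vessels weakly and can fall with inflammation, so I would name the endpoint as stained vessel area. Such a fall would tend to reduce the observed increase.

With eight mice per group and an SD of one point, I get a standard error for the difference of 0.5 points, giving t = 4 on 14 degrees of freedom.

I would report that infection increased LYVE-1-positive vessel coverage from 4% to 6% at 24 hours, an absolute increase of 2 percentage points (95% CI about 0.9 to 3.1, p ≈ 0.001) and a relative increase of 50%. Area alone does not establish new vessel growth, and widening of existing vessels is more plausible this early.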